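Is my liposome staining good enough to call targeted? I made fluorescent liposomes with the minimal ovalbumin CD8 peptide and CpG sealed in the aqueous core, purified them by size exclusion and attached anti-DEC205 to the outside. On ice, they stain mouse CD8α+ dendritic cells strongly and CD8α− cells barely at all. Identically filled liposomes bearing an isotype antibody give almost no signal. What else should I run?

Run a receptor block, since that most directly ties your signal to DEC205. Incubate the cells with 100 µg/ml unlabelled anti-DEC205 for a quarter of an hour, then add a subsaturating amount of liposomes. Keep your isotype liposomes and an unblocked sample alongside. From the medians, work out (unblocked − blocked)/(unblocked − background). A value near one on CD8α+ cells, together with what you already have, supports receptor-specific binding.

Things get harder when that same peptide or phosphorothioate CpG is coupled directly to an antibody. There the exposed cargo can grip dendritic cells itself, lighting up receptor-negative cells and resisting the block, so each cargo needs a competition test. Yours is sealed in the core, where it cannot touch the cell surface during a cold stain. You have no reason to add free peptide or oligonucleotide competitors, or to redesign the antigen.

Read the difference between your subsets in the normal way. If the block works, go ahead and describe the binding as targeted.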